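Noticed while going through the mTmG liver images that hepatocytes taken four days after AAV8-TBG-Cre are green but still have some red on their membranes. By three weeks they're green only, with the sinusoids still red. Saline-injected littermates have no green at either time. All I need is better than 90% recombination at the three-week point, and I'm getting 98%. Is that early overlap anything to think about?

No, that overlap is expected. Cre removes the tdTomato gene quickly, but the protein already in the membrane takes a week or two to clear, especially in hepatocytes, which rarely divide. The sinusoids stay red because TBG-Cre targets hepatocytes, and your saline controls show no leak.

With 98% at three weeks, you're comfortably past your threshold, so carry on. If you ever score an earlier time point, count double-positive hepatocytes as recombined.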